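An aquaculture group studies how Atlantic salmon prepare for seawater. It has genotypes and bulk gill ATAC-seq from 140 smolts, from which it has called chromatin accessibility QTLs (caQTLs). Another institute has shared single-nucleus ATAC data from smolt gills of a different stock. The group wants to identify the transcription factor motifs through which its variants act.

**1. What could a comparison of all caQTLs with controls from all peaks overlook?**

It could miss factors restricted to ionocytes or another gill population. Their few target peaks are swamped by unrelated caQTLs and nonfunctional matches elsewhere. The comparison remains useful for broadly active factors.

**2. How should the group look for the overlooked motifs?**

It should define each cell type's open regions from the shared nuclei. The different stock is acceptable because only coordinates are needed. Within each region set, it scores both alleles and labels SNPs as motif-altering or not, trying absolute score differences around 2. Fisher's exact test then compares the set's caQTLs with its tested, non-associated SNPs, with correction over every motif and set. A convincing hit has its affected regions preferentially open in cells expressing a candidate factor.

**3. Could ionocyte-region caQTLs be compared with controls from the whole gill?**

No. Ionocyte regions are already rich in ionocyte motifs, so even inert SNPs there strike them more often. Controls must share the caQTLs' region set.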